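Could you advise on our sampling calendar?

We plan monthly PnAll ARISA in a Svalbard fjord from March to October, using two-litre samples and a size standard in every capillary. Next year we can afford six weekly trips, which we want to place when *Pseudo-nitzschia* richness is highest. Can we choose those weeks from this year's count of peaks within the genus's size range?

Sizing drift between months would be most people's concern, but your internal standards handle that.

Your calendar, though, depends on one recognition rule holding through very different seasons. As a community changes, organisms that the rule was never tested against can start satisfying it. Blood analysts face this with CD45, supposedly a white-cell marker. Some tumour cells bear it too, probably acquired from white cells, and are misfiled, especially in advanced disease.

For you, misfiled diatoms would raise the peak count, perhaps unevenly through the year. You could spend all six trips on a false maximum.

The known culprit is *Fragilariopsis oceanica*, which PnAll amplifies at 190 bp and which favours cold, salty water. It can turn one true species into two, and it occurs in summer too, so skipping spring won't help. Remove that peak and plot monthly richness from confirmed targets. Plot an upper estimate adding unidentified peaks, which may be other polar genera. If the curves favour different months, sequence the peaks responsible before booking the boat.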